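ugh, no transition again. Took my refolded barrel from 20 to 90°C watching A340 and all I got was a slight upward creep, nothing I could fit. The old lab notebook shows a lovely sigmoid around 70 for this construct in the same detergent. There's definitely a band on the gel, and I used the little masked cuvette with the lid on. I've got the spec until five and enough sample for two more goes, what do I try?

My best bet is too little protein or too much detergent, which keeps unfolded barrels soluble, especially after spin concentrating. Spin the sample, measure A280, and compare protein, detergent, salt and pH with the notebook. Compare actual concentrations, since more of both protein and detergent can delay clouding even at the same ratio.

Meanwhile, run boiled and unboiled aliquots on a gel, since a band alone doesn't prove refolding. If this barrel normally shifts and now doesn't, refold afresh.

For the first go, match the notebook, including ramp rate, as faster heating can push clouding out of range. If both concentrations are high, dilute with detergent-free buffer. If protein is low, put both portions into one stronger run by binding and eluting from a little resin, which also resets the detergent. Otherwise, if it stays flat, use the last go with detergent nearer twice its CMC and an extra 150 mM NaCl, though that midpoint won't be comparable with the notebook's.

Keep the sample you already heated and run it unboiled too. If it has lost the folded band, it unfolded without clouding, and heated aliquots on a gel can give you a midpoint.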